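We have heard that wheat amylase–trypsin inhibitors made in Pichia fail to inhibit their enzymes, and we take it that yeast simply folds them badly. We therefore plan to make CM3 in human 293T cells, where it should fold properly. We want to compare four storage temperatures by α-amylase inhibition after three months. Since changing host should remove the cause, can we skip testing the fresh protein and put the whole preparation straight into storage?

The shortcut would probably give four matching results, which you could misread as equal stability or total decay. CM3 from 293T cells does not inhibit commercial α-amylase or trypsin even when fresh.

Consider how the numbers arise. Let v₀ be the rate with buffer and v the rate with protein, so inhibition is I = 1 − v/v₀. At low doses, I is roughly k × c × f, where c is protein concentration, f is the fraction still intact, and k describes how strongly the fresh preparation inhibits that enzyme. Storage changes f, which you estimate as I(stored)/I(fresh). If k is zero, every value of f gives the same reading and the ratio is meaningless.

Changing host does not guarantee a useful k. Misfolding is the probable explanation for the Pichia proteins, which show little helix. The cause for 293T-derived CM3 is unknown: its inhibition of α-glucosidase suggests a correct fold without proving it, and missing partner subunits or an unsuitable enzyme source are possibilities. The procedure follows from needing to measure k.

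1. Titrate fresh CM3 beside a native wheat preparation against your amylase, with matched buffer and a mock purification.

2. If CM3 inhibits dose-dependently and the controls don't, keep the assay. If neither preparation inhibits, investigate the assay, enzyme source and native material.

3. If only the native preparation inhibits, record circular dichroism at 190–260 nm with a 1 mm path, in 10 mM sodium phosphate without NaCl. Little helix points to misfolding. A helical spectrum justifies another target, since the native mixture's activity may come from other isoforms or combined subunits.

4. Try α-glucosidase first, with a known inhibitor as the positive control. This measures a different activity and cannot answer questions about amylase itself.

5. Deliberately damage an aliquot to test whether the reading follows f.

Put the preparation into storage once fresh CM3 inhibits dose-dependently and the damaged aliquot inhibits less.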